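You might hastily decide that a neuron's calcium rise is entirely internal when blocking its stores abolishes the signal and blocking entry channels does nothing. But if you imaged only cell bodies, both experiments could miss real entry, probably out on the branches. Two experiments viewed through one window omit the same things.

Now take a problem in sugar analysis.

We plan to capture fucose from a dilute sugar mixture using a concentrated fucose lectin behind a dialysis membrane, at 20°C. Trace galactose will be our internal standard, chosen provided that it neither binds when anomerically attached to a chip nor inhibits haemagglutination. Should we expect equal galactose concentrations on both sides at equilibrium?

Notice that our expectation rests on a pair of indirect tests, and anything outside the reach of both will look doubly disproved. Our counterpart to the unwatched branches is a separate pocket that swallows the anomeric hydroxyl. Tethered sugar can't enter, and free sugar enters without dislodging red cells. If it exists here, galactose will accumulate beside the lectin, and normalising to it will understate fucose capture.

So we can't yet promise equal concentrations. A sugar that fails both tests can rival the main ligand's affinity, though nobody knows how often. Before adopting the standard, measure its binding in solution. Put 50 µM lectin in a calorimeter, make twenty 2 µL injections of 20–50 mM galactose, and subtract dilution heats. Run fucose and alternative standards too, and choose one that stays flat at two temperatures.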